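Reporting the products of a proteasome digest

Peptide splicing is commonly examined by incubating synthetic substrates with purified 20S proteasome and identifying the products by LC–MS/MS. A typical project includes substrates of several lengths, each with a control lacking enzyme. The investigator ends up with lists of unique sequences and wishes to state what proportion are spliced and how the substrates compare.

The customary pooled percentage makes short substrates look unusually good at splicing. Roughly half of products retaining an original end are spliced, compared with about one in eight internal products, so the share tends to fall with length although possible pairings increase. These levels are uncertain, so calculate and compare the two fractions separately for your substrates. Before counting, subtract control products and exclude any sharing junctions with faulty precursors in undigested substrate, since digested synthesis impurities can imitate splicing without appearing in controls. Verify important products using an independent substrate synthesis.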